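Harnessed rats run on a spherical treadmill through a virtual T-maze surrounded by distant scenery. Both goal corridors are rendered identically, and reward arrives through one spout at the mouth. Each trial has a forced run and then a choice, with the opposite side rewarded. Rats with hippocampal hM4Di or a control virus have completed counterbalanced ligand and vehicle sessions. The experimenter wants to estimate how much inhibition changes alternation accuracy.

Begin with what can tell a rat which side it has visited. On a physical maze, each arm has its own odors, marks and texture. A rat with weakened spatial memory can avoid the familiar surface and still score well. That is the reason for rotating a real maze between sample and choice when testing partial inhibition.

Here both routes use the same ball, the same spout and the same corridor image. No local feature identifies the visited arm, so rotation would have no such cue to disrupt. The existing sessions can be analyzed in the ordinary way.

Each score reflects the animal's baseline, any general ligand effect, any effect of inhibition, and noise. Subtracting within each rat removes the baseline:

d = accuracy under ligand − accuracy under vehicle.

Subtracting between groups removes the shared ligand effect:

Inhibition effect = mean d in hM4Di rats − mean d in controls.

This is the virus-by-drug interaction. Check that vehicle performance is comparable and well above 50%, then report the estimate with its confidence interval. If it is nonsignificant, use a Bayes factor to judge whether performance was spared or the data are inconclusive.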